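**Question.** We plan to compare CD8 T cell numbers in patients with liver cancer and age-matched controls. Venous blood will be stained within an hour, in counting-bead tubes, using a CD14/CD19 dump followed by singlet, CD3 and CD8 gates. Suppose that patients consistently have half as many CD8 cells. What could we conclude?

**Model answer.** Expansion of other leukocytes could lower a percentage, but the beads provide absolute counts.

Exclusion by one marker can mislead when wanted cells also display it. That can happen in liver, where strongly cytokine-producing CD8 cells acquire CD14, apparently from myeloid neighbours. Reports of their frequency conflict, so liver work calls for checking it in a dedicated channel.

The error requires a substantial CD14-bearing T cell population in the sample. Although these patients have liver disease, the material is freshly stained blood, which contains very few such cells. Their removal cannot plausibly explain a halving.

Use the dump as planned, compare cells per microlitre, and conclude that these patients have fewer circulating CD8 T cells than the controls.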